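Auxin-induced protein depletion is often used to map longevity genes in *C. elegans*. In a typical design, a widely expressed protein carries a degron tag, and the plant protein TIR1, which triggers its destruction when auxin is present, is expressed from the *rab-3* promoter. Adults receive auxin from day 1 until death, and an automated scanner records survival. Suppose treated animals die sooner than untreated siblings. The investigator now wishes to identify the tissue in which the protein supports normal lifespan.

Measure depletion in aged animals, both inside and outside the nervous system, before naming a tissue. The protein can be destroyed wherever TIR1 is made, and *rab-3* transgenes can express in the intestine from about adult day 5. Gut depletion could thus span most of the survival curve. Animals lacking TIR1 cannot expose this problem, because the transgene is its source.

The evidence comes from a few reporter and RNAi lines, and late expression has not been shown to cause a lifespan effect. Each TIR1 construct therefore needs its own check.

1. Combine the actual TIR1 transgene with a broadly expressed, degron-tagged fluorescent protein. Quantify neuronal and intestinal signal with and without auxin on days 1, 5 and 10, and later if possible. Include a ubiquitous TIR1 strain as a positive control.
2. Image a promoter reporter at the same ages, paying attention to the posterior intestine. Use age-matched nontransgenic worms to account for gut autofluorescence. A dark gut is insufficient evidence, since expression too faint to see may still be functional.
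3. Test for depletion in hypodermis and muscle as well. Do not rely on an absence of developmental defects, which says little about later life.
4. Put the tagged strain without TIR1 through the same assays, and confirm that auxin leaves its lifespan unchanged.
5. Deplete the protein directly with an intestinal TIR1 driver and verify the loss. Similar life shortening means the gut could account for the original result, though neurons may still contribute. Unchanged lifespan strengthens the neuronal interpretation.

Assign the effect to neurons only if depletion remains confined to them at the relevant ages or independent evidence excludes other tissues. Otherwise, report that the protein is needed in TIR1-expressing cells, which may include the aging intestine. The concern is smaller for young-adult phenotypes and for proteins absent from the gut.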